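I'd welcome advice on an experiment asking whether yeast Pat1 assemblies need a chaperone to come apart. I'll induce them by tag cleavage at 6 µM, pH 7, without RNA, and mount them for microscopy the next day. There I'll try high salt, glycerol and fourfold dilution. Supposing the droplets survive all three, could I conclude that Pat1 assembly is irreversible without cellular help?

No. Your test comes long after your sample is made, and a sample that nothing has stabilised keeps changing, until its later state is mistaken for its original one. Neuroanatomists see this when unfixed, thawed brain digests itself in a warm staining bath, leaving a picture with misleadingly few neurons. Your droplets probably mature overnight, so you would overestimate how firmly newly assembled Pat1 holds together.

Your three challenges are also uninformative for this particular protein. Pat1 condenses below 1 µM, and your dilution reaches only 1.5 µM. Its condensates resist salt and glycerol, yet dissolve in arginine with no chaperone present, needing less at one hour than at one day.

Split one reaction, and challenge half within an hour of condensation and half at 24 hours. Use 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at equal protein concentration, and judge initial reversibility from the early series.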